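An intervention's means of delivery can produce the very effect expected of its active part. A bacterial mutant given a sugar-inducible copy of its missing gene may regain sensitivity to viruses because of the sugar alone. Galactose probably sidesteps the metabolic defect, while arabinose acts by an unknown route.

In fluid chemistry, concentrated acid and base supplied to control a surfactant create paired vortices, seemingly through surface tension. Yet the same feeds circulate the liquid when surfactant cannot form, possibly by buoyancy. Both effects are reproducible, and both are misassigned.

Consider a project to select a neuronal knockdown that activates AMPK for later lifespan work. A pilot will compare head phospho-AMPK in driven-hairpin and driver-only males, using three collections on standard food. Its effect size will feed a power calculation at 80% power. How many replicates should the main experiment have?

The calculation rests on a contrast between the full treatment and its absence. Such a contrast includes the effects of delivery, which replication measures more precisely but never removes. Hairpin expression here stands where the sugar and the feeds stood. The pilot may therefore exaggerate the gene's effect and call for too few replicates.

Driving even a targetless hairpin in neurons can increase head phospho-AMPK roughly two- to threefold. The evidence is limited, and activation of the RNAi machinery is only a proposed cause. Driver-only, undriven and second-hairpin comparisons cannot separate this from a true effect. Put a matched, driven non-targeting hairpin in the pilot, with two or three unrelated hairpins to estimate variation between lines. If the knockdown gave 2.4-fold and the non-targeting hairpin 2.0-fold, the effect to detect would be just 1.2-fold. Calculate replicates from that ratio and its variability.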